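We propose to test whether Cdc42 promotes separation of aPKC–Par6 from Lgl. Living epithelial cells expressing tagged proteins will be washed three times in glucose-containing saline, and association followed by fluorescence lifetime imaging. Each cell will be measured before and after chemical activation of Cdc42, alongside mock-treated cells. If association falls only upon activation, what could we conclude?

Review: Differences in expression between cells are the obvious worry, but each cell serves as its own baseline. The washing is more interesting, since preparation can remove part of what is being studied, as when clearing rice leaves erases fluorescent signal, possibly through poor fixation. On beads, this complex probably loses its ADP, letting ATP trigger release without regulators.

That requires the complex to be taken out of its nucleotide supply. These washes touch only the outside of intact cells, and the kinase stays in cytoplasm throughout. The proposed result would support Cdc42 promoting separation in cells, without identifying the step affected. The ADP preloading needed for isolated complexes has no place here, so proceed as written.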